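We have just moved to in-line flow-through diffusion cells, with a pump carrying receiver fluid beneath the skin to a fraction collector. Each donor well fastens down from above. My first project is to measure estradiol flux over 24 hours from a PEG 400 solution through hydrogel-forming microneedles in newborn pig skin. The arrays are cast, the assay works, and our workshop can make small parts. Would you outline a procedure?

Ask the workshop for a spacer ring and a rigid perforated plate for each cell, both wide enough to be trapped when the donor is fastened. The plate keeps the needles down while admitting solution, and the ring gives the gel space to grow.

Dropping a porous weight into the well is less dependable. If the needles ride up early, they lose their water supply in the skin and remain unswollen in the PEG. You could then collect a whole day of blank fractions.

1. Have both parts cut from 0.5 mm steel. A Franz-sized plate is about 28 mm across with roughly 60 mm² of central openings, so adapt that to your wells. Either round holes or a cross will do.
2. Secure skin about 350 µm thick to the underside of the ring.
3. Back it with dental wax and insert the array through the ring, pressing for 30 seconds with a flat plunger. Verify penetration beforehand, particularly for closely packed needles.
4. Transfer this to the cell, add the plate and then the donor, and tighten so that the plate cannot move.
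5. Perfuse with a medium that maintains sink conditions, setting its co-solvent content from estradiol's measured solubility.
6. Cover the plate with formulation, about 1 mL if the well allows, and seal it.
7. Collect the first fraction by 15 minutes, because drug may arrive almost immediately.
8. Dose some cells without arrays to account for the surrounding skin.
9. Finally, confirm that the needles are swollen and lodged, and reveal the punctures with methylene blue. Blank fractions with unswollen needles and only an imprint mean the array was not retained.

Support for this design is modest and comes from static cells. Run a pilot to check for leaks and to see whether the gap suits your swollen backing.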